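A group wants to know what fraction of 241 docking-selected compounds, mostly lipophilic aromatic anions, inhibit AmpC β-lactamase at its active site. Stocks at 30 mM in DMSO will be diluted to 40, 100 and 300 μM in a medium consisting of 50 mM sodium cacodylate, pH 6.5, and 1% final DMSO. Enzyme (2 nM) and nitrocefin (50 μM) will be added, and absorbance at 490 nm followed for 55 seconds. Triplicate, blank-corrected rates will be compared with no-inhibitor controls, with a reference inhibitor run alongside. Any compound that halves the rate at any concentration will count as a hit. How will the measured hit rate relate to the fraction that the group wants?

A slower nitrocefin reaction shows that enzyme activity has fallen, but does not show where a compound binds. Lipophilic aromatic molecules, including anions, often form colloidal particles at tens to hundreds of micromolar, and these can adsorb and inhibit AmpC. Conditions here strongly favour that effect. The buffer contains no detergent or carrier protein, 1% DMSO will not prevent aggregation, and 2 nM enzyme is easily sequestered by compound in at least 20,000-fold excess. Halving the rate at 300 μM alone is enough to count.

The controls would not expose this. Blanks correct absorbance, triplicates reproduce the artefact, and the reference inhibitor only shows that the assay responds. Because real inhibitors are usually a minority of docking picks, aggregators could rival or outnumber them.

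The group should include about 0.01% Triton X-100, then check surviving hits for competitive kinetics and for particles by light scattering. As designed, the measured hit rate will overestimate the fraction of active-site inhibitors, probably substantially.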